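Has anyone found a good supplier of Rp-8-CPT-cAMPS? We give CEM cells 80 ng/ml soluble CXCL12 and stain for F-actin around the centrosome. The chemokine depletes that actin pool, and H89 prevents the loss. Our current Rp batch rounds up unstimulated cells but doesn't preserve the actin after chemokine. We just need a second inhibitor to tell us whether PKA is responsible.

Best answer: The usual first move is to buy a fresh vial, then blame H89's poor selectivity when that fails too. Yet your batch seems active in resting cells. Any batch can lose its hold on PKA when its competitor, cAMP, increases. CXCL12 produces just such an increase in CEM cells, rapidly and partly via calcium, even though CXCR4 couples to Gi.

Cut the chemokine three- to fourfold instead, to about 20 to 25 ng/ml, and leave the Rp treatment alone. Verify that vehicle cells still lose centrosomal actin convincingly. Then measure the loss in each group relative to unstimulated cells given the same drug. A smaller loss with Rp is what you are looking for, and both chemokine doses belong in your report.

To assign the effect to PKA, also require inhibition by the anchoring disruptor Ht31 (cell-permeant, 20 µM, one hour, with an inactive control) and biosensor activation ahead of actin loss.

Competition remains an inference from limited drug experiments. Seeing the PKA sensor fire despite Rp at 80 ng/ml, but weakly at 20, would support it.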